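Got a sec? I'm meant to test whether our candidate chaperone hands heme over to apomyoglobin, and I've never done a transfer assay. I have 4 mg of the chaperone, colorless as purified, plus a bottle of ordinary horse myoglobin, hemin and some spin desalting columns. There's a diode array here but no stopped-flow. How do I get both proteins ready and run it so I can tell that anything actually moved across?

Load the chaperone with hemin, remove the excess, then add apomyoglobin and watch for metmyoglobin's sharp 409 nm peak. The diode array will do.

Your myoglobin needs stripping first. Dissolve 10 mg in 2 mL of ice-cold water, adjust to pH 2 to 2.5 with HCl, and extract with equal volumes of cold 2-butanone until the lower, aqueous layer is colorless. Dialyze against water, then phosphate buffer at pH 7, and spin. Quantify at 280 nm (about 14,000 per M per cm) and check that hemin restores the peak.

Dissolve fresh hemin in 0.1 M NaOH. Incubate 1 mg of chaperone at roughly 50 µM with 1.2 equivalents for 30 minutes, then desalt. Put hemin alone through another column to check carryover. If the chaperone shows little Soret peak, it may load slowly without reductant, as some TANGO2-family proteins do. Follow small aliquots for six hours in the dark with and without 5 mM DTT, beside matching hemin-only controls, and load under the better condition. Desalt away any DTT before transfer, since it can alter the heme spectrum.

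Scan chaperone containing 3 µM heme, add 15 µM apomyoglobin, and record every few seconds initially, continuing for an hour. Run chaperone alone and free hemin plus apomyoglobin as controls. If the spectra overlap, separate the proteins by size or affinity tag and see which carries the heme. If transfer finishes during mixing, try 10 °C.

Apomyoglobin also scavenges released heme, so transfer alone doesn't prove a handover. Repeat at 30 and 60 µM apomyoglobin. An unchanged rate suggests release and capture, while a rising rate is consistent with direct transfer.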